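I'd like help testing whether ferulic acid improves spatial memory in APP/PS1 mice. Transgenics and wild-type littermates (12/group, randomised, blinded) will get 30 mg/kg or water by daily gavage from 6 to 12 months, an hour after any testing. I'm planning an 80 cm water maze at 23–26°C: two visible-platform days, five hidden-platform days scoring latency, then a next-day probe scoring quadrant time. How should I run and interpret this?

If treated transgenics find the hidden platform sooner than water-treated transgenics and spend more of the probe in the target quadrant, the natural reading is that ferulic acid improved their spatial memory.

That could be undone if genotype or treatment changed how well, or how willingly, the mice swim. However, a difference large enough to matter should appear on your visible-platform days, which demand the same swimming and motivation to escape without requiring spatial memory. Probe quadrant time also depends little on speed, because a slow mouse that remembers still searches in the right place. APP/PS1 mice generally swim competently at 12 months, all groups share the gavage, and dosing after testing makes an acute drug effect unlikely.

Run about four 60-second trials a day from varied start points, guiding unsuccessful mice to the platform and drying and warming them between trials. Move the flagged platform between visible trials. Then keep the hidden platform in one position, about 1 cm below opaque water, with fixed room cues. Interleave the groups, and use video tracking to obtain path length and speed alongside latency. For the probe, remove the platform and release each mouse opposite the target for 60 seconds.

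Analyse daily mean latency with a repeated-measures model of genotype, treatment and day, taking the mouse as the unit. Compare probe time across groups and against the chance level of 25%, with treated versus control transgenics as the primary contrast. Control transgenics need to do worse than wild types for you to speak of rescue, and the genotype-by-treatment interaction tests whether the benefit is greater in transgenics. Twelve per group will detect only fairly large effects, so report confidence intervals.

With comparable visible-platform performance, the natural reading holds: faster learning and a stronger probe preference mean better spatial learning and memory.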